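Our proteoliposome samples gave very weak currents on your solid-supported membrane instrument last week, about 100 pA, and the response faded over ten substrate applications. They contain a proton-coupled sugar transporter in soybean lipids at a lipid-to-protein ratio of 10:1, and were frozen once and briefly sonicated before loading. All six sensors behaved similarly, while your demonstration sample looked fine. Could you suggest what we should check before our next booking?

My best bet is the proteoliposome preparation, either too little active transporter or poor adsorption to the sensor. The normal demonstration sample and six similar sensors make an instrument fault unlikely, and your 10:1 ratio is reasonable if it is by weight.

I would check for residual detergent first, because it could explain both the small current and the fading by making the vesicles leaky and destabilising the supported membrane. Add an extra overnight incubation with fresh Bio-Beads at 4 °C, then pellet and wash the vesicles. Run the pellet on a gel to confirm incorporation, and test sugar uptake independently if you can. Freezing or sonication may also have cost activity, so keep some unfrozen and compare gentle bath sonication with extrusion through 200 nm.

Next, consider loading. Try a few dilutions around 1 to 5 mg/mL lipid, spin the sensors at about 2,500 g for 30 minutes, and allow an hour or so for adsorption. Record capacitance and conductance before and after each series, as rising conductance points to a deteriorating membrane.

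The fading could also be sugar accumulating inside the vesicles. This is the quickest thing to test: rinse thoroughly with sugar-free buffer, wait five to ten minutes and apply substrate again. If the response recovers, you need longer washes between applications. If it doesn't, suspect protein inactivation or vesicle loss.

Make both solutions from one batch of buffer, with sugar at roughly five to ten times Km in one and an equal concentration of a non-transported sugar in the other. Try two or three pH values as well, since the optimum can be narrow.

For the booking, please bring fresh and frozen samples plus protein-free liposomes, because 100 pA is small enough to be a solution exchange artefact. If the signal is real and stable but still weak, try a 5:1 ratio, or E. coli polar lipids if the transporter is bacterial.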